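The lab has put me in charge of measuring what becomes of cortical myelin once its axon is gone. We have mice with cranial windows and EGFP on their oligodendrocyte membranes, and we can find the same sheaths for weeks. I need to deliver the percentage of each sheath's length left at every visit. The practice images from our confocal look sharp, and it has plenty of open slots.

Sheaths can survive their axons for weeks as bright pieces held together by thin, dim membrane. Two-photon imaging can pick up that membrane where confocal may show a break. If I added up confocal fragments, I would fall short by whatever length I had missed. Sharp practice images, baseline normalization, and seeing the same gap repeatedly would not protect me, because the dimming arises later, in just the sheaths I care about.

So I will book the two-photon for every session. I will excite at 920 nm, or 950 nm if I need to avoid exciting a cerulean label, using a 20×, 1.0 NA water objective and 1.5 µm z-steps. First comes a pilot on sheaths already without axons, where I will adjust power, averaging, and threshold until faint bridges stand clear of background.

Next I will pick sheaths lying roughly parallel to the pia, save their baseline traces, and line those up with later stacks by neighboring structures. I will trace on projections of about eight slices. Wherever a sheath seems broken, I will turn up the contrast and step through the individual planes.

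Pieces plus bridges make one sheath. I will take off length only for shortened ends and for gaps with no signal over more than about 1.5 µm, which is simply a working cutoff. Then I will report 100 × current length / baseline length.

If we have spectral confocal reflectance, I can assess compaction separately by merging reflections at 448, 488, 552, and 638 nm and dividing reflective length by EGFP length. Reflectance can drop within a day while membrane stays, so it cannot tell me a sheath is gone.

The case for the confocal bias is qualitative, its size is unknown, and two-photon may miss membrane as well. I will image degenerating and healthy sheaths both ways in one session and look for a shortfall unique to the former. If confocal ends up being my only option, I will report likely lower bounds, which can still show that sheaths outlive axons.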